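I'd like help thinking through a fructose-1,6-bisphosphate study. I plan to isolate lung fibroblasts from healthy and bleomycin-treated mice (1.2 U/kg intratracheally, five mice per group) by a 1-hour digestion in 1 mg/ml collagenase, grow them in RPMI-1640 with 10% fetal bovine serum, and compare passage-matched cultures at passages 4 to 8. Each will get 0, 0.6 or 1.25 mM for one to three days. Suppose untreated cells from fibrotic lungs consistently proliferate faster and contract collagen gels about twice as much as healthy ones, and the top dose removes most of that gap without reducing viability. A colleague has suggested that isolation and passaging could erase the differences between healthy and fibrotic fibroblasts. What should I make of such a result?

Suppose we reached the wrong conclusion despite matched passages and good viability. Could culture have erased the disease phenotype? Serum and stiff plastic do activate healthy fibroblasts, and passaging selects for good growers, so the populations can converge. But we still see faster growth and twice the contraction at the passages tested. Erasure would shrink that gap, and identical handling is unlikely to create it consistently across mice. Some features may have faded, but the ones we're measuring survived.

What else could viability miss? Living cells can stop dividing, and fewer cells pull less on a gel. To explain a twofold contraction gap, we'd need roughly an extra doubling inside the gel. That is unlikely in a short assay seeded with equal numbers, though it could contribute over three days, so we'd count cells at the end. Our treated healthy cultures also show whether the suppression is general or stronger in fibrotic cells.

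We can take the result as it stands: fibroblasts from bleomycin-treated lungs retain an activated phenotype at passages 4 to 8, and 1.25 mM fructose-1,6-bisphosphate largely suppresses it without killing them. Your colleague's concern doesn't undermine that. Whether it reduces fibrosis in a living lung needs an animal experiment.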